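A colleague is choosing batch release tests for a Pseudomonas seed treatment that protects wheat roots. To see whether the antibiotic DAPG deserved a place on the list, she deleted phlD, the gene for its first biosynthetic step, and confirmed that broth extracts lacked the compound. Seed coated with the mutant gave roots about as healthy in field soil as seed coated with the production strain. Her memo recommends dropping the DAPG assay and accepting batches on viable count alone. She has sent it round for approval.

The assay should stay for now, because this result shows only that phlD is dispensable. The mutant still has PhlABC, which could turn phloroglucinol from soil, roots or neighbors into DAPG. We might end up passing batches that have lost a useful activity.

Delete phlA in frame in the production strain, and test it beside the parent and the phlD mutant in that soil. Measure DAPG from all three with and without phloroglucinol. If feeding rescues the phlD mutant, while the phlA mutant makes none and protects less, DAPG probably matters and should remain a release criterion.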